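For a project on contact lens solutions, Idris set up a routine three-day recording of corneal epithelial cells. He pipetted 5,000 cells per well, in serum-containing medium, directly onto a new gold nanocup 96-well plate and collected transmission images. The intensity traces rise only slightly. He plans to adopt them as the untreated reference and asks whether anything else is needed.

These traces may understate the cells present, because the sensor detects only material close to the gold, and serum alone may leave cells poorly spread. Idris should apply 50 µL of sterile 100 µg/mL polyethyleneimine per well, including blanks, for two hours at 37°C. After two sterile water washes to remove toxic free polymer, he should record a baseline in warm medium and seed 20,000 cells, since light seeding gives sparse signals. These are Caco-2 settings and findings elsewhere vary, so he should check against bare gold and titrate both amounts.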